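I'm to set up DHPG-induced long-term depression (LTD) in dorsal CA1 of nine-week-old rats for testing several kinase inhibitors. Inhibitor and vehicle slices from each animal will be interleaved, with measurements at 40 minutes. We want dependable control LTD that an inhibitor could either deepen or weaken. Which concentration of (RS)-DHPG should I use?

Variation between rats would be most people's concern, but every animal supplies its own controls. I'm more interested in whether one habitual dose can serve, since a point midway up a curve misleads whenever it's taken for the summit. The familiar 100 µM gives only around half of maximal LTD, with a dorsal EC50 near 120 µM. Measuring capacity would call for 1 mM, verified at 3 mM.

Our brief, though, asks for room to move in both directions. That means reliable, submaximal LTD, which is exactly what the customary concentration provides. At the plateau, I could miss an enhancement. I'll write 100 µM for ten minutes into the protocol and begin the interleaved recordings.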